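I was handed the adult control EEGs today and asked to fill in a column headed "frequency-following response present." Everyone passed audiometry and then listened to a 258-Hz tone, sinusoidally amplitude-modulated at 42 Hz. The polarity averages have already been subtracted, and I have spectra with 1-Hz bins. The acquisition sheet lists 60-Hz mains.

My instinct is to check 258 Hz, but what did these people actually hear? Modulation adds components at 216 and 300 Hz, and an occasional healthy listener may register only at such a sideband. I would miss that person.

Mains rules out 300 Hz, leaving 216 and 258 Hz for everybody. I'll divide each power by the mean of 20 uncontaminated neighbors and enter "present" if either beats the two-test threshold of 4.05, noting which. I'll write "not detected" only after both fail and I've reviewed recording quality.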